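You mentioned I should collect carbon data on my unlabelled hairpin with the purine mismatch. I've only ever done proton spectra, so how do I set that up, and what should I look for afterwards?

Run a natural-abundance 1H–13C HSQC, ideally on at least 0.5 mM hairpin in D2O with a cryoprobe.

1. Load a gradient HSQC, tune both channels and calibrate the proton pulse. Have the facility manager check carbon pulses and decoupling power.
2. For aromatics, centre carbon at 145 ppm with a 30 ppm width and 200 Hz coupling. Try 64 increments, 256 scans and a 1.5 s delay, roughly eight hours.
3. Repeat for C1′, using 90 ppm and 165 Hz.

Compare mismatch and stem peaks. Adenine C2 lies near 152 to 155 ppm, and moves about 7 ppm upfield on protonation. C8 several ppm downfield suggests syn, which a strong H8–H1′ NOE would confirm. Weak peaks suggest exchange, which can also hide that NOE. If yours is a broadened G–G within the stem, the guanines are probably swapping syn and anti roles, which you can test by trapping one syn with an N1-methylguanosine substitution. Match your NOESY conditions so the assignments transfer.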